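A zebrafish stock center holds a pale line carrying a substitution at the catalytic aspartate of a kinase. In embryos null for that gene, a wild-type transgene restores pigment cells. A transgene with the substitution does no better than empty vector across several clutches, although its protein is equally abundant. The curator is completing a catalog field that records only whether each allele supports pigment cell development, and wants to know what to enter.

**1. When would a result like this call for more mutants?**

It would if someone concluded that pigment cells require catalysis. A substitution can leave a kinase folded and primed while disrupting other functions, such as partner binding. PKCα illustrates this: D463H and D463N are both inactive, but the first resembles or exceeds wild type in cells, while the second diverges and loses over 1,000-fold in ATP affinity. Evidence across labs is mixed, so anyone making a mechanistic claim should check their own kinase by comparing inactive substitutions and titrating ATP.

**2. Which detail decides this case?**

The catalog asks only whether this particular allele works. Lost catalysis and altered conformation would give the same entry, so there is nothing to disentangle. A different substitution would describe an allele that these fish do not carry.

**3. What should the curator enter?**

The curator should enter loss of function for pigment cell development. The usual comparison is sufficient, because wild type rescues, protein levels match, and the allele repeatedly performs like empty vector.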